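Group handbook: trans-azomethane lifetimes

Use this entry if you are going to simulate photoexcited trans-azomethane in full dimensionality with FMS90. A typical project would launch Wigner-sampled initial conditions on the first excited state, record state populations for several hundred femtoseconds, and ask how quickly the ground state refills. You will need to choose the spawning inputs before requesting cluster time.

Population curves arise as amplitude flows into spawned child functions, so rejecting useful children can delay decay.

1. Set omax to 0.6 without fine-tuning, because azomethane populations are insensitive near there.
2. Do not raise it for convergence. Children need parent overlap above omax but, after back-propagation, overlap with existing functions below it. Both 0.9 and 0.1 slow transfer in a two-dimensional butatriene cation model.
3. Keep poptospawn at 0.01 or less, so weakly populated functions can spawn.
4. Lower csthresh, which can matter more than omax, until populations stop changing, and use that value for production.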